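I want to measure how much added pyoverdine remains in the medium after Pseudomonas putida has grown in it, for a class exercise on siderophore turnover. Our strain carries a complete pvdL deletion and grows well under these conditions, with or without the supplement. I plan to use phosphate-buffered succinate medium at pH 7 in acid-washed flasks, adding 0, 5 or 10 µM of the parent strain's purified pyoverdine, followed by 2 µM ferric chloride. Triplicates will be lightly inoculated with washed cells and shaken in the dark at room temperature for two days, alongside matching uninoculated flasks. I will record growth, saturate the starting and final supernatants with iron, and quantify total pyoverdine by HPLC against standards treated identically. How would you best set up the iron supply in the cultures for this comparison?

Ferric iron is barely soluble at pH 7, and in phosphate medium it readily forms hydroxide and phosphate precipitates unless something binds it first. Your order of addition takes care of that. Pyoverdine is already present when the iron arrives, binds it very tightly at one to one, and is in excess at both 5 and 10 µM. Those flasks should hold up to 2 µM of the iron complex, with the remaining pyoverdine free.

Some iron will probably precipitate in the flasks without pyoverdine. That would complicate an experiment comparing growth at equal iron availability, but here those flasks mainly show whether the cells release anything that overlaps your HPLC peaks. You also know that the strain grows well without the supplement. Adding citrate or EDTA to keep the iron dissolved would introduce a carbon source or a competing ligand without improving that blank.

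Could the iron level distort the amount of pyoverdine you find? In a producing strain it could, because iron regulates synthesis, but the complete pvdL deletion means none is being made. It would also matter if you read fluorescence directly, since iron quenches it and binding would look like disappearance. By saturating samples and standards alike before HPLC, you count the free and bound forms together. There is no need to load all the pyoverdine with iron beforehand, and supplying more iron could repress the uptake system you want the class to study.

Darkness limits photochemical loss, and the uninoculated flasks estimate spontaneous decay and sticking to glass. Any extra loss reflects the culture's presence, whether through retention in cells, breakdown or changes to the medium. Pyoverdine is generally exported again after giving up its iron, so I would expect much of it to remain, although I can't predict the fraction. High recovery would be a perfectly informative result.

I see no reason to alter your iron supply. Add the pyoverdine first, then the same 2 µM ferric chloride to every flask, just as you proposed.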